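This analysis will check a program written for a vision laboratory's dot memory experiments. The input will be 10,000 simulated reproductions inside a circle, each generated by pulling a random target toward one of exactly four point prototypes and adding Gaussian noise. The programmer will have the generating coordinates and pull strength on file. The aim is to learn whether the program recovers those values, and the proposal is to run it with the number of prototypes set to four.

The number of prototypes will be fixed at four, as proposed. A preset count causes trouble when the number or form of the attracting regions is itself unknown. Human responses passed along chains form graded clusters, which exceed the classic prototypes in number on simple shapes and are poorly captured even by 20 prototypes in scenes. Questions about those regions call for a whole density from serial reproduction.

Here the generator contains four points by construction. Both the count and the form assumed by the fit are correct, and chains would add nothing to a test of parameter recovery.

The analysis will proceed in three steps. First, the program will fit four locations and the pull strength to the simulated pairs of targets and responses. Second, fitted and generating prototypes will be matched one to one, since their order is arbitrary. Third, the distance within each pair and the error in pull strength will be tabulated.

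The report will note that four was imposed to match the generator, and the program will be judged on how closely it recovers the stored values.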